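One methyl group ought to protect a restriction site, or so most people mapping DNA methylation would think. Yet Eco72I, left overnight, cuts a good fraction of sites methylated on a single strand, whichever strand it is. The reason isn't known, and the extent has to be calibrated.

Voice researchers face something similar. Software told to play back a speaker's vowels with no variability still delivers much of it, probably because its sound processing is imprecise. Behaviour that persists can then look independent of hearing. In each field, a nominal zero needs measuring before anyone relies on it. Consider this request to our plate-reader service.

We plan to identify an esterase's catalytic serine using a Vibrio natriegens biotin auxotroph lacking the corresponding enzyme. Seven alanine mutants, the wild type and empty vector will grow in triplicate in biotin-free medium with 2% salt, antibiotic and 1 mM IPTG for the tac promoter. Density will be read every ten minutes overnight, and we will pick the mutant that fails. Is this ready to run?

The plan expects one small change to silence an enzyme, although such changes often leave a trickle that abundant protein makes significant. The mutant resembles the partly protected site, and growth, like the speaker's behaviour, may continue on the remainder. Biotin is needed in traces, and in E. coli an induced nucleophile mutant can meet the demand. We suspect that your IPTG could do likewise, leaving seven healthy curves and no candidate.

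Before booking, titrate IPTG upward from zero. Score the mutants without it if the wild type grows well and the vector doesn't, or otherwise at the lowest dose that achieves this. Keep your 1 mM wells for comparison, since masking should appear as growth confined to them. Treat any mutant with that pattern as a strong nucleophile candidate, and confirm it using a dilution series of purified enzyme.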